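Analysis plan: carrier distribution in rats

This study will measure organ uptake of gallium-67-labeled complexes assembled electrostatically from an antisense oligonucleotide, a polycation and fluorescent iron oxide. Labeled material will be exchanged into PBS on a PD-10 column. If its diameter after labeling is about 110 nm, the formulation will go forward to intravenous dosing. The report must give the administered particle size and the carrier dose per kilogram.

Administered size will be taken from the final preparation. The reason is that indium-labeled siRNA complexes on one PEG-coated iron oxide platform contain micron-scale aggregates after PD-10 desalting in PBS, which earlier sizing cannot reveal. That behavior, known with nonradioactive indium, is not established for gallium or this cargo.

A batch bearing nonradioactive gallium will therefore be split between desalting and continued storage in labeling buffer. Unfiltered samples, matched for age and concentration, will be examined by dynamic light scattering. A large-particle peak unique to the desalted sample will be attributed to that step.

Pools free of large particles will need no size correction. Pools containing them will be passed through a sterile 0.22 µm membrane and sized again, provided the main population lies well below the pore size. For the indium complexes, this eliminates the aggregates with about 80% filter recovery.

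Stock concentration will not be used, because processing dilutes and loses carrier. Final concentration will be read by fluorescence against standards of the same particles. Each rat will receive a volume equal to dose per kilogram times body mass over that concentration, after volume limits and activity are verified.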